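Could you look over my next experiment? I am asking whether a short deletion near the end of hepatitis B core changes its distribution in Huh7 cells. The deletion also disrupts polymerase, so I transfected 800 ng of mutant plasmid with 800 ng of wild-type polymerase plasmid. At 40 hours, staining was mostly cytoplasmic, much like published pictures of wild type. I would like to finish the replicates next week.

Those images come from cells making both core and added polymerase, and polymerase tends to keep core cytoplasmic. Your equal mix could be hiding nuclear accumulation.

Before replicating, keep core at 800 ng and cut polymerase below one-fifth of that, or 160 ng. The cutoff is approximate, so try 0, 50 and 100 ng, equalizing DNA with empty vector.

Replace the published pictures with your own wild-type dose and time series, since normal core can be nuclear early or when scarce. Then compare at identical dose and timing with one antibody, checking for similar expression by immunoblot.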